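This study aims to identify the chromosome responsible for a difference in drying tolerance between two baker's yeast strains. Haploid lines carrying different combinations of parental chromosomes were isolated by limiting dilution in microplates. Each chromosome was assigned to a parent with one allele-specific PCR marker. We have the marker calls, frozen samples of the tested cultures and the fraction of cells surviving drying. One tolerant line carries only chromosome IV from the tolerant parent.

Marker calls will be treated as provisional. A well may have received several cells, unequal amplification can conceal a second genotype, and one marker says nothing about mutations elsewhere. Reading the answer directly from the marker table could therefore credit the wrong chromosome.

The main analysis will use whole-genome sequences of the tested cultures and our actual parental stocks. Reads supporting both parents at several sites along a chromosome will flag a possible mixture, and all nonparental variants will be listed. We will restreak the candidate, then genotype and dry several single-colony subclones. Because these share their founder's mutations, we will also test independently derived lines and the reciprocal substitution.

Known parental blends will establish the detection limit for each chromosome. The proportion of tolerant cells needed to explain survival is f = (observed − low)/(high − low), where low and high are the parents' unlogged surviving fractions and observed is the candidate's lower confidence bound. Mixture will be rejected only if f lies clearly above the limit and no such population is detected.

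We will attribute tolerance to chromosome IV if it consistently follows that chromosome in verified clones. Otherwise, we will state which alternatives remain open.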